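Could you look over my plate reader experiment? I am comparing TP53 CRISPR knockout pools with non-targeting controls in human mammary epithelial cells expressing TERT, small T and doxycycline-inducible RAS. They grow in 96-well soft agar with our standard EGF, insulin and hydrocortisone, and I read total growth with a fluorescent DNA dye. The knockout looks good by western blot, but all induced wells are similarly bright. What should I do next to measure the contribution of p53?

The usual move is to add replicates in the same complete medium, but that leaves the likely cause in place. Uninterrupted EGF, insulin and hydrocortisone can support colonies with p53 intact, and your dye faithfully reports that background. Change the first three days instead.

1. Wash uninduced cells in supplement-free medium.
2. Prepare the base, cell layer and overlay with doxycycline but none of the three supplements.
3. On day 3, feed with all three at their normal concentrations, plus doxycycline. Match volumes carefully, since the agar dilutes each feed.
4. Refeed every two to three days and read at about three weeks, checking by microscope that the signal comes from colonies.

Include continuously supplemented and uninduced wells for both genotypes, and choose the schedule that leaves controls dim and knockouts bright. Three days was established with tamoxifen-activated RAS and shRNA, so confirm that doxycycline induces RAS without supplements and be ready to adjust the timing. Mention the deprivation when reporting, because stress tolerance may contribute to the signal.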